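What becomes of the cells that a method fails to reach?

Human neural cells grafted into mouse brain can switch off their fluorescent marker as they become neurons. Someone recording only from glowing cells misses these neurons, and may judge the graft less mature than it is.

Plasmids driven electrically from an adult mouse's brain ventricle label almost none of the stem cells that form spheres in culture, probably because delivery favours the ventricle's lining. The untouched cells make spheres as usual.

The mechanisms differ, but in each case overlooked cells remain active while conclusions are drawn without them.

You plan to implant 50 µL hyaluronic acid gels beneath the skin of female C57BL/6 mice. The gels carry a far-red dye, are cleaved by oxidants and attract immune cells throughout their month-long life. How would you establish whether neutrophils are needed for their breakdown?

The tempting choice, antibody depletion, also assumes full coverage.

| Case | Tool | Cells missed | Tempting error |
|---|---|---|---|
| Graft | Marker | Dark neurons | Bright cells represent all |
| Ventricle | Plasmid | Sphere-forming cells | Stem cells were reached |
| Gel | Antibody | Neutrophils still arriving | Other cells degrade it |

Unlike dark neurons, the missed neutrophils can't be allowed for just by counting them. Even removing roughly nine-tenths from the implant barely slows degradation, probably because the rest make enough oxidant.

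An unchanged curve therefore can't establish that neutrophils are dispensable. Build the study on two other tests:

- **Loss of function.** Compare gp91phox-deficient mice with controls of the same sex and background. Without the oxidative burst, degradation essentially stops.
- **Ablation and recovery.** After irradiation and stem cell transplantation, expect about three stable weeks. Sample gels then and as they start fading.

Both affect other cells too, so if breakdown resumes as neutrophils return, report support for a key role, leaving macrophages open.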